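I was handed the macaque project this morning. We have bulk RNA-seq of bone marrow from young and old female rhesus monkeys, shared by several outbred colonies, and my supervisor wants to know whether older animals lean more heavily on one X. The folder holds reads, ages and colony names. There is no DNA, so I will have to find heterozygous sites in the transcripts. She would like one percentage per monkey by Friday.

What would convince me that a lopsided X reflects cell proportions? Agreement among genes isn't enough, because a library imbalanced everywhere would show that too, even after I remove reference-biased sites. If one colony supplied the old animals and also some mixed samples, I could manufacture an age effect.

So each monkey needs her own control. I'll choose the two rhesus autosomes nearest the X in size and give all three chromosomes identical variant calling and SNP filters, also masking the X's escape and pseudoautosomal regions. For each chromosome with at least ten SNPs, I'll fold reference fractions to x = max(r, 1 − r) and find the maximum-likelihood μ, between 0.5 and 1, under Normal(x; μ, σ) + Normal(x; 1 − μ, σ).

A monkey is out if either autosome hits 0.60, and I'll decide that before looking at ages. I don't know how well this empirical threshold transfers to macaques, so I'll plot the autosomal values and see whether most lie at 0.50–0.60. Only animals that pass get a percentage.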